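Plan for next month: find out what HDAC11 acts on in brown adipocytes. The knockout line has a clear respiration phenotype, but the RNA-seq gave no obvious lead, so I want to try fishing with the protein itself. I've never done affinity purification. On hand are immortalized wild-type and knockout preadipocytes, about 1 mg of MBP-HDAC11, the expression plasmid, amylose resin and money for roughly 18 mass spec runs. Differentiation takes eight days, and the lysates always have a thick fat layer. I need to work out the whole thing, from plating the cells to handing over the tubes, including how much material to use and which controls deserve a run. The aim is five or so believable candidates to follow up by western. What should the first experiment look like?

I'd use MBP-HDAC11 to fish in differentiated knockout lysate, where substrates should retain their modifications and no endogenous enzyme competes. Spend 12 runs on four independent differentiations, each split between MBP alone, MBP-HDAC11, and MBP-HDAC11 with an inhibitor such as 10 µM FT895 throughout. Keep six for a pilot and repeats.

First make the MBP control, check your bait on a gel and, ideally, test it on a myristoylated peptide. HDAC11 removes fatty acyl groups far better than acetyl groups. Rehearse once with a silver stain and a western for SHMT2, a known substrate.

Plate about six 15 cm dishes per replicate, aiming for 2 mg of protein per pull-down, and adjust after the rehearsal. On day eight, lyse in 50 mM HEPES pH 7.5, 150 mM NaCl, 5% glycerol and 0.5% NP-40, with EDTA-free protease inhibitors to spare the catalytic zinc. To beat the fat, homogenize before adding detergent, spin cold and remove the fat cake. Then resuspend the pellet in the same liquid, add detergent for 30 minutes, and clear twice at 20,000 g, collecting from beneath any remaining lipid.

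Preclear with amylose resin, then bind to 25 µg of bait on 25 µl of resin for two hours at 4°C. Wash three times quickly with 0.1% NP-40 and twice without, changing tubes for the last wash. Elute in 60 µl with 10 mM maltose, keep a tenth and freeze the rest. Agree the buffer with the facility beforehand, and request label-free quantification in randomized order.

Shortlist proteins seen in at least three replicates and enriched fourfold over MBP at 5% FDR, putting those displaced by inhibitor first. Distrust chaperones and glycogen enzymes, the latter because they bind amylose. Confirm your five by western, then compare their acylation in wild type and knockout by alkyne fatty acid labeling.

If the bait is inactive or catches nothing, express FLAG-tagged wild-type and catalytically dead HDAC11 in the knockout and immunoprecipitate those.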